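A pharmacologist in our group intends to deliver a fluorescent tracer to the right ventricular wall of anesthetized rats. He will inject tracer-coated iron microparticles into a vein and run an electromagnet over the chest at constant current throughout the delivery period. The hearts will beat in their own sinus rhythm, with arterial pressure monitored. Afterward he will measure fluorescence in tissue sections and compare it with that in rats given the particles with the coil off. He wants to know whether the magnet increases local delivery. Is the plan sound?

Keep the field on for the whole delivery period, as he proposes. A steady pull gathers the particles and opposes the blood flow that would carry them off.

Similar equipment does call for a different current program when the particles have to trigger heartbeats. In rats paced that way at 5 Hz, leaving a quarter of the pulse current on between pulses, or allowing gaps of only 40 ms, almost eliminates capture even though enough particles remain. That job needs brief square pulses with the field absent for most of each cycle, at the price of some washout.

His rats, however, stay in sinus rhythm. The particles only carry tracer, so there is no capture to protect, and interrupting the field would give the blood more chances to remove them.

He should keep coil position and particle dose consistent across animals, watch coil temperature and arterial pressure, and image matching regions with the same settings in both groups. The plan should go ahead at constant current.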